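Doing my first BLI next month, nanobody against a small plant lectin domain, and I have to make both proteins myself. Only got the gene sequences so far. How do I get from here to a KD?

I'd immobilise biotinylated nanobody on streptavidin sensors and keep the lectin in solution, provided it is monomeric. If it oligomerises, as many lectins do, immobilise the lectin instead to avoid avidity.

Order codon-optimised, cloned constructs this week, both with His tags and with a C-terminal AviTag on the one you'll immobilise. Express the nanobody in the E. coli periplasm with a pelB leader. Try the lectin without its signal peptide in BL21(DE3), or SHuffle if it has disulfides. Start with a litre each, inducing with 0.2 mM IPTG overnight at 18 °C. The lectin is the likelier delay, so test its solubility early and keep an MBP fusion in reserve.

Purify both by nickel affinity and size exclusion, biotinylating with BirA between the two steps so that free biotin is removed. Measure concentrations carefully by A280, since that error goes straight into the KD.

Use PBS with 0.1% BSA and 0.02% Tween 20, and soak the sensors for ten minutes. Load to about 0.5 to 1 nm, then scout with 10, 100 and 1000 nM analyte. Follow with six or seven concentrations spanning roughly 0.1 to 10 times the estimated KD, allowing five minutes for association and ten for dissociation.

Subtract a loaded sensor in buffer, check an unloaded sensor for nonspecific binding, and fit globally to a 1:1 model to get KD from koff/kon.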